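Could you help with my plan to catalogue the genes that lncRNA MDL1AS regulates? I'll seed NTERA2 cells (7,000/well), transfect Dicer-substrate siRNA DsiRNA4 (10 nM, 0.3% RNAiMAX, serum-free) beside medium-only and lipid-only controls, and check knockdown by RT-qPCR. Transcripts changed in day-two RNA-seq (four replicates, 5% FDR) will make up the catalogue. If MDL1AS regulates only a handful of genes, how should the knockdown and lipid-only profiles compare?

Dicer-substrate knockdown was developed for transcripts accessible to cytoplasmic Dicer and Argonaute. MDL1AS is an antisense transcript from the mitochondrial D-loop region, made in the matrix behind two membranes. RNAiMAX delivers duplexes to the cytosol, and silencing inside mitochondria is disputed and cannot be assumed. An exported pool might be accessible, but much of the target may remain untouched. Ordinary RT-qPCR would not settle this, because opposite-strand RNA and residual mitochondrial DNA can yield the same amplicon, and a change in mitochondrial content can mimic knockdown.

Meanwhile, the duplex will load into cytoplasmic Argonaute whether or not it reaches MDL1AS. Its seed sequence can then repress partly complementary messenger RNAs, with further changes downstream. Neither medium nor lipid alone reproduces this. Lipid-only cells account for the reagent and, if matched, serum withdrawal, but contain no guide RNA. Just ten off-target changes would outnumber a handful of true targets, and a rough expectation at 10 nM is tens to hundreds. A 5% FDR offers no protection, because these are real, reproducible effects of the duplex.

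The two profiles should therefore differ by considerably more than a handful of genes, probably tens to hundreds of mostly modest changes, largely unrelated to MDL1AS. That list would describe the response to DsiRNA4. Before sequencing, depletion should be confirmed by strand-specific RT-qPCR on DNase-treated RNA, with no-RT controls and a measure of mitochondrial DNA copy number. The design then needs a non-targeting duplex, a seed-matched control with central mismatches, and at least two effective duplexes with different seeds. Downregulated transcripts should also be checked for enrichment of seed matches in their 3′ UTRs. Only changes shared by independent duplexes and absent from the control duplexes belong in the candidate catalogue.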